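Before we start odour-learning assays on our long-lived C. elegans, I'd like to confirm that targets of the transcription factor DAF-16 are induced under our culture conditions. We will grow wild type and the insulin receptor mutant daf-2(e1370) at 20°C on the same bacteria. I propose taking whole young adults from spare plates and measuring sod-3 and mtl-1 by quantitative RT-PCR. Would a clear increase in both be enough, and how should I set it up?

Yes, those two genes suit your purpose. They mislead in the sensory mutant daf-10(m79), where whole young adults at 20°C show no increase even though most of the lifespan gain requires DAF-16. Your behavioural assay is sensory, but your mutation is in daf-2, and sod-3 and mtl-1 are dependable DAF-16 reporters in that background.

Grow at least three independent, synchronized cultures of each strain. Harvest by developmental stage, because daf-2 animals develop more slowly, and wash away the bacteria before extracting RNA. Run both targets alongside several stable reference genes, with the usual controls lacking template or reverse transcriptase.

For each sample, subtract the mean reference cycle threshold from the target's to obtain ΔCt. Subtract the mean wild-type ΔCt from the mean mutant ΔCt to obtain ΔΔCt. With efficient primers, the fold change is 2^(−ΔΔCt). Do your statistics on the ΔCt values, counting each culture once.

If both transcripts are clearly higher, record the expected induction and begin the odour-learning assays.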